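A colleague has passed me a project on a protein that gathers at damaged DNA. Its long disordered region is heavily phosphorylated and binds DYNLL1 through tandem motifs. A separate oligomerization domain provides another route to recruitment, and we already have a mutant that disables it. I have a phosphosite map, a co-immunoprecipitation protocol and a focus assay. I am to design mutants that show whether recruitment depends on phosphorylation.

My first impulse is to replace every site with alanine, but that could weaken DYNLL1 binding directly and make phosphorylation look essential. Sparing the three-residue anchors would not solve it. The bound strand is about eight residues long, and a substitution five residues upstream can reduce binding and add to a defect in the next motif.

The decision that matters most is therefore where I draw the footprints. Lacking a structure, I will protect each anchor, at least five residues before its first position, and a small downstream margin. Anything borderline counts as inside. Any other partner will need its own boundaries, unless it recognises the phosphate itself, in which case this precaution does not apply.

My main construct will carry alanines only outside those footprints. I cannot assume that a conservative replacement, or a change to the adjacent kinase-recognition residue, would be safe inside them.

The protected sites get their own constructs, singly and together. A construct meant to test one motif must not inherit a flanking change at another.

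I will compare binding and foci with the parent and an anchor-disabled control. Foci must be scored in the oligomerization mutant, because the intact domain can conceal even the loss of both anchors. I will quantify the bands, since binding can remain detectable yet be too weak for recruitment.

Next I will measure binding before and after activating the kinase. If it does not change, a mutant's defect more likely comes from the altered binding site. The case for direct weakening rests on one protein pair and an inferred contact, so I will also compare unphosphorylated wild-type and mutant fragments in vitro, where lost phosphate cannot explain a difference.

If the main construct forms foci, I can call the removed sites dispensable for this readout, though that says nothing about the retained ones. If foci and binding fall together, I will need further evidence before crediting phosphorylation.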